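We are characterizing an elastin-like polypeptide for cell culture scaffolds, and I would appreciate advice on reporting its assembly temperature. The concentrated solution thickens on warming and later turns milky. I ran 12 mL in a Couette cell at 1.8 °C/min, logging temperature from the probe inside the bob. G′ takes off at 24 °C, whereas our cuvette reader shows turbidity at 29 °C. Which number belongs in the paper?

Hold off on choosing, because that gap could be partly instrumental and partly real. If heat reaches your probe through the sample, the protein may already be warmer than 24 °C when the display says so. Fast heating would then underestimate the transition. This is a plausible account rather than an established one, and other labs' findings are inconsistent, so test it directly.

Repeat at 1.8, 1, 0.5 and 0.2 °C/min with strain and frequency fixed. If protein is scarce, reuse it after a long cold hold that restores the starting moduli. See which way the onset moves, and take its value where further slowing changes nothing. Compare the probe with an immersed thermocouple too. Examine turbidity separately, as its rate dependence can run the other way.

If the upturn still precedes clouding and stays put over 1–30 rad/s, it may mark pre-gel association. Report both temperatures under their own names. Claim a gel point only where isothermal sweeps show the same tan δ across frequencies.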